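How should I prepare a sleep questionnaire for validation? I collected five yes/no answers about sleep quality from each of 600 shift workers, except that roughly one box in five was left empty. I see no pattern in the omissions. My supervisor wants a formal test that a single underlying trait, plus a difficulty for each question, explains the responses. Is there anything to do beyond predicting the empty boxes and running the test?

The usual shortcut of inserting each box's likeliest answer can manufacture the misfit you are testing for. You are describing a Rasch model, which expects people with a 70% chance of yes to sometimes say no. Your insertions never would. Estimating the parameters again leaves that discrepancy, so Q1 can reject a true model much or most of the time, even with patternless omissions.

Leave the boxes empty and use marginal maximum likelihood. False alarms then stay far closer to the intended level. Confirm fit among workers who answered everything, although their estimates may be biased if poor sleepers skip more, which your data cannot exclude.

Should you need filled values, sample yes with probability 1/(1 + exp(δ − θ)), where θ is the worker's trait estimate and δ is the question's difficulty. Restrict this to workers with three or more answers, keep everyone else's responses, and publish the unfilled difficulties.

Evidence beyond short binary scales is thin. Test your own procedure by repeatedly simulating from the fit, erasing answers both randomly and more among poor sleepers, and counting rejections.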